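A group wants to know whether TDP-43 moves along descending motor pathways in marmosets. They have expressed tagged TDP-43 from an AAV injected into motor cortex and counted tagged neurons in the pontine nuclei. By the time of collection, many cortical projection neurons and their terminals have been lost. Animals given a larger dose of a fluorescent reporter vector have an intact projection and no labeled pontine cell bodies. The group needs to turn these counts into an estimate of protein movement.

Most people would first subtract the reporter count from the TDP-43 count. To see why that fails, consider how a pontine neuron becomes positive.

It can receive protein, or receive vector and make the protein. Write the count as N = P + V + R. Here P counts cells that received only protein, V counts cells transduced while axons are intact, and R counts additional cells transduced by vector from dying terminals.

The reporter animals show that V is near zero. Their terminals survived, so they say nothing about R, however large the dose. Subtraction therefore leaves P + R, and R could be all of it.

To expose R, the reporter must experience the same degeneration. Co-inject it with the damaging TDP-43 dose, and compare with reporter alone, keeping capsid, promoter, survival time and total particles equal. Pontine reporter seen only with degeneration implicates R. Tagged TDP-43 without reporter, despite sensitive detection, supports P.

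Evidence for R is indirect, since reporter protein might also leak. Check for transgene RNA in situ and for vector genomes in isolated pontine neurons, as bulk tissue includes cortical axons.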